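A treatment tuned to its most responsive target can make less responsive ones seem to be something else entirely. Biochemists, for instance, estimate the activity of the proteasome subunit β5i by blocking it with PR-957. One β5i-containing subtype needs more inhibitor than the others, so a minimal dose leaves activity that is attributed to a different subunit. The recommended calibration uses the least sensitive subtype, while checking that proteasomes without β5i are spared.

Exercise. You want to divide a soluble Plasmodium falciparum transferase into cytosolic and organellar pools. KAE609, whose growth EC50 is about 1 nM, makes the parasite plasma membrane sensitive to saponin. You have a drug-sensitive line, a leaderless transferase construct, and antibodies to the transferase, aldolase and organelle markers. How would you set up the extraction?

Solution. Material will be classified by whether it responds, and the handiest guides to dose concern other responses. If these come more easily, part of the target lands in the wrong class. Growth inhibition and aldolase loss match the sensitive proteasomes, and unreleased transferase matches the surviving activity. Dosing by either guide could inflate the organellar pool. The organelles are what must be spared.

Unlike a purified enzyme, the parasite must also be in the right state. Use synchronized 30–34 h trophozoites in normal-sodium medium and saponin validated for drug-dependent aldolase release. If aldolase stays, revisit stage and saponin first. Give vehicle, 100 nM or 1 µM for 2 h, then add saponin to 0.05%. A cytosolic enzyme can escape only partly at 100 nM but wholly at 1 µM, for reasons still unknown. Base your conclusion on 1 µM, requiring the leaderless transferase to vanish and soluble organelle markers to remain.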